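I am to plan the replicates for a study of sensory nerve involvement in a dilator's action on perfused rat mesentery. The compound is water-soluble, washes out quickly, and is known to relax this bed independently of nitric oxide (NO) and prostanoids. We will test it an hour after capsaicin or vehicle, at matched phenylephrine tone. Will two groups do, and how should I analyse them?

My estimate will be a difference between treated and untreated beds, so it will absorb any other contributing pathway that the treatment changes. Capsaicin has such an effect. By releasing calcitonin gene-related peptide, it almost extinguishes stimulated endothelial NO within the hour, while prostanoids keep acetylcholine relaxation deceptively normal. An NO-dependent dilator could therefore look neural, and I would need separate NO experiments.

But those changes must feed into my compound's response to distort it, and it uses neither pathway.

Two groups will do. I'll randomize rats to 1 µM capsaicin for 20 minutes or time-matched vehicle, count each bed as one replicate, and set numbers from pilot variance. I'll report the difference in percentage relaxation with its confidence interval.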